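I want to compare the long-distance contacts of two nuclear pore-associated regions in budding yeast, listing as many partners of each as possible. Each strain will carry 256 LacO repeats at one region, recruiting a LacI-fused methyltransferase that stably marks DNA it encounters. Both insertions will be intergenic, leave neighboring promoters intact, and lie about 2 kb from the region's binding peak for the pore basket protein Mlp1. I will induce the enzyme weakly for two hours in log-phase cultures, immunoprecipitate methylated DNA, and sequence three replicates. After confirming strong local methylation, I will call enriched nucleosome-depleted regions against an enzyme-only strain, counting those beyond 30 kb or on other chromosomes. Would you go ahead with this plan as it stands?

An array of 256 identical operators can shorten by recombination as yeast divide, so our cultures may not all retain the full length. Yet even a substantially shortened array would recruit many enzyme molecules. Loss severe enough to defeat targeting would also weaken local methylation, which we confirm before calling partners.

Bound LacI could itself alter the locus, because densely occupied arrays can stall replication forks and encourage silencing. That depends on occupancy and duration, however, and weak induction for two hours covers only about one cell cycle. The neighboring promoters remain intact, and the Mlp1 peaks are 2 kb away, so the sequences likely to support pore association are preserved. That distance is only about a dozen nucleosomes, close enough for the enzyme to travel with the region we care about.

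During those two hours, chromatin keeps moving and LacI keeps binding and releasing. But how freely can this particular stretch move? If pore association is preserved, those dozen nucleosomes tie the array to a large structure in the nuclear envelope. It might spend the induction marking the same few neighbors. Our local methylation check would pass regardless, and replicates would all share the restriction. More chromatin between anchor and array could widen its range, though it might also weaken contacts at the pore.

I cannot calculate that balance from the plan. What has been measured experimentally is that an offset of 6 to 9 kb yields several times more long-distance partners than one near 2 kb, while still finding pore-associated regions. It rests on a modest number of loci, and reduced mobility remains an inferred cause.

No, I would first rebuild both strains with arrays about 7 to 9 kb from the nearest Mlp1 peak. I would keep the offsets similar and test a second position before calling either region poor in partners. I trust the direction of this change more than the exact distance.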